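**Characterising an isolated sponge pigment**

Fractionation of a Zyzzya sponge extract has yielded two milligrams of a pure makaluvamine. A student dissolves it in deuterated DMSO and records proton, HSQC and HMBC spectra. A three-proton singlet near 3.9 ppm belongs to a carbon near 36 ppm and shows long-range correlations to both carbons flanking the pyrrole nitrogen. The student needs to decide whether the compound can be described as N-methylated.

Pyrroloiminoquinones can lose •CH₃ and CH₄ in 40 eV collisions even when they contain no methyl group, apparently through core rearrangement. Assignments made by MS/MS therefore need formulas and CH₂-shifted fragments, or reference spectra.

The student's evidence, however, comes from NMR of intact molecules in solution, where no collisional fragmentation occurs. It can be read in the normal way. The integral indicates a methyl group, the carbon shift favours attachment to nitrogen over oxygen, and the HMBC correlations locate it. The compound should be reported as methylated on the pyrrole nitrogen.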